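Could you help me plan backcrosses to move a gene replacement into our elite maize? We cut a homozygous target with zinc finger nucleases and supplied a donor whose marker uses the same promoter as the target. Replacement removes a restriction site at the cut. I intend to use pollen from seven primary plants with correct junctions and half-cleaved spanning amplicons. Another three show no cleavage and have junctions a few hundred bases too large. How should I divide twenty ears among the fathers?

Give most ears, say fifteen, to the three uncleaved plants, provided the starting-line control digests completely. Loss of both sites probably indicates the vigorous early cutting that produces transmissible replacement, and large junctions can be one-sided targeting.

Your seven favourites get the remainder. The shared promoter lets recombined donor form correct junctions elsewhere, and their target changes may miss the pollen.

This preference is only lightly supported, so also self each father and genotype about twelve offspring. Continue backcrossing only families that yield replacement homozygotes, after checking both ends.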